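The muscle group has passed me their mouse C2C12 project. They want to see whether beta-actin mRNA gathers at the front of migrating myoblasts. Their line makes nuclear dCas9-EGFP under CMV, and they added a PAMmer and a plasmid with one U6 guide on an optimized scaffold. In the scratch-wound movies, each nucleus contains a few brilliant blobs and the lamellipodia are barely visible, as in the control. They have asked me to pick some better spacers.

Ordering new spacers now could just give me more blank movies and make me discard a good sequence. Those blobs are probably nucleoli, where empty dCas9 accumulates. I suspect too little guide for so much protein, and an improved scaffold does not rule that out.

I will keep the spacer and build plasmids with three and six whole cassettes, each having its own U6 promoter and terminator, alongside an mCherry marker. Unique Gibson linkers and a recombination-deficient strain should make the repeats manageable, though I will verify their number. I also want Tet-On dCas9. I will try 1 µg/mL doxycycline 12 hours ahead of transfection, then tune it so that only nuclei glow without guide.

A day after adding plasmid and PAMmer, I will score background-subtracted cytoplasmic over nuclear mean intensity in about 100 red cells per construct, with copy-matched non-targeting controls. This approach rests largely on human U2OS cells, so I need to see that ratio rise from one copy to six in myoblasts. Leading edges can wait until smFISH agrees and actin RNA and protein prove unchanged.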